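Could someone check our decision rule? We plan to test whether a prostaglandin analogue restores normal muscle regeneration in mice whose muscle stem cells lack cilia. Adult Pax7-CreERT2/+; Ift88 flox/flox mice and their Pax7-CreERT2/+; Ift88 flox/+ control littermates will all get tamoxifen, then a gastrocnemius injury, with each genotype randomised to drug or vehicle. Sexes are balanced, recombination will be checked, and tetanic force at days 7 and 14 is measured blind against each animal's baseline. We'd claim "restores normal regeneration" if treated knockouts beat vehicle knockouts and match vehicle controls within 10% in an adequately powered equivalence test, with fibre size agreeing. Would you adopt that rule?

Both genotypes carry Pax7-CreERT2 and receive tamoxifen, so neither the driver nor the induction can explain a difference between them. Sex is balanced, recombination will be checked, and measuring force against each animal's baseline handles differences in starting strength. The drug might also improve regeneration in ciliated muscle, but that would bear on whether it acts specifically on the defect, which the proposed claim doesn't assert.

What gives me pause is the word "normal". After tamoxifen, the flox/+ controls have only one working copy of Ift88 in the very cells under study, yet the rule treats them as interchangeable with mice that have two. One copy often suffices for grossly normal development, but that doesn't establish that it suffices for stem cells dismantling and rebuilding cilia during repair. A partial defect could leave baseline force untouched and emerge only after injury, and confirming recombination wouldn't reveal it.

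Suppose, for illustration, that intact mice recover 90% of baseline force by day 14, heterozygotes 75% and knockouts 55%. A drug that lifted knockouts to 73% could pass both tests while leaving them well short of normal. Fibre size could agree, because it would be judged against the same impaired reference, and more power would only establish the misleading match more precisely. I don't know that the heterozygotes are impaired, but none of the four groups can tell me, and the claim depends on it.

I would therefore adopt the rule with one change. Add a concurrent, vehicle-treated Pax7-CreERT2/+; Ift88 +/+ group, given the same tamoxifen and injury, and make it the equivalence reference. Breeding from flox/+ parents would supply all three genotypes as littermates. If treated knockouts beat vehicle knockouts and match this group within 10%, with fibre size agreeing, claim restored normal regeneration. If they match only the heterozygotes, report improvement to the heterozygous level.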